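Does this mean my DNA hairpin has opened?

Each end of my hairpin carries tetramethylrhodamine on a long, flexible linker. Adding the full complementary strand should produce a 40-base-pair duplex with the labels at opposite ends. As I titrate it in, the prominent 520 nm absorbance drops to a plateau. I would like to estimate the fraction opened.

Best answer: The standard reading equates less 520 nm absorbance with dyes moving apart, although it overlooks their need to orient before stacking. That matters for short-tethered dyes in rigid bundles, where loosening may increase stacking. Your long linkers already allow alignment, and the duplex puts the ends over 13 nm apart, beyond contact range. The standard reading therefore applies.

Correct for dilution, then calculate fraction opened = (Aclosed − A)/(Aclosed − Aopen) at 520 nm. Take Aclosed from hairpin alone and Aopen from hairpin annealed with excess complement.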